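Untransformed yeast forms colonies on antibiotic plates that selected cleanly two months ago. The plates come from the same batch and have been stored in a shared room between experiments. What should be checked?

Check the plates first, because the antibiotic has probably lost activity in storage. Find out whether they were left warm or in the light. G418, hygromycin and nourseothricin plates generally keep reasonably well refrigerated, while Zeocin and phleomycin are less forgiving.

The next possibility is that your culture has picked up a resistant strain or contaminant, so look at the colonies under a microscope and restart from frozen stock. Also consider whether you plated more cells or incubated longer than before, since both let background colonies through.

One comparison will separate these. Spot tenfold dilutions of your current culture, the parent revived from the freezer and a known resistant strain onto old, fresh and drug-free plates. Start at an OD600 of 0.5 and read after two to three days at 30°C. If both untransformed cultures grow on old plates but not fresh ones, replace the batch. If your current culture grows on both while the revived parent does not, replace the culture. Growth confined to the densest spot suggests overloading. Should even the revived parent grow well on fresh plates, make new antibiotic stock and run a kill curve.

Keep new plates dated, bagged and dark at 4°C, and aim to use them within a month. Any transformants recently picked from the suspect batch need restreaking on fresh selection.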